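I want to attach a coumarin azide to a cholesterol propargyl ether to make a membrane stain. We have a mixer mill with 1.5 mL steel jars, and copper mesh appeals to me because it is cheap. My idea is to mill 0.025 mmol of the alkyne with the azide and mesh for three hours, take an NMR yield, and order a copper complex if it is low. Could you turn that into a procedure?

A low yield from that run could lead you to reject mesh that is capable of making your stain. For a bulky tetraphenylethene azide and propiolamide, mesh alone gives around a tenth of the possible triazole in three hours. Sodium ascorbate roughly triples this, perhaps by freeing Cu(I) from surface oxides, and continuing with it to eight hours more than doubles the yield again. Your cholesterol ether need not follow that pattern, so vary both additive and time before buying anything.

First, confirm the thermal and impact stability of the coumarin azide. Remove any sodium azide left from its preparation, since that forms explosive products with copper and with dichloromethane.

Wash the mesh with 1 M HCl, then water, then acetone. Dry it and cut it into 5 mm squares.

Prepare four jars, each with five 3 mm balls, 0.025 mmol of the alkyne, 1.5 equivalents of azide, 25 µL of dichloromethane and mesh weighing eight times as much as the alkyne. Add 5.0 mg of sodium ascorbate, which is 1.0 equivalent, to two of them. Include it even though a reductant seems redundant beside copper metal.

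Mill at 30 Hz. Stop one jar with ascorbate and one without at three hours, and take the other two to eight hours. Recover all the organic material from each, add a known amount of internal standard, and determine the triazole yield by NMR.

Compare jars stopped at the same time to see what the ascorbate contributes, and jars with the same contents to see what the extra five hours contribute. Make the stain with whichever changes clearly raise the yield. Order the copper complex only if both eight-hour jars give little product.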